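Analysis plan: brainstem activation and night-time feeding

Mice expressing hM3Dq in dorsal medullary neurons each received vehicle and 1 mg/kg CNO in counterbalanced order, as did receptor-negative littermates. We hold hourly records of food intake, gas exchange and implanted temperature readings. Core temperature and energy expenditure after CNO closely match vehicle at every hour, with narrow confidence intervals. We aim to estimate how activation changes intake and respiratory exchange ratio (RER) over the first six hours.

A dose of 1 mg/kg confounds feeding results when it drives neurons hard enough to cause torpor-like cooling and reduced expenditure, which calls for titrating towards 0.03 mg/kg. Here both measures hold steady hour by hour, so the existing dose is suitable. We will therefore analyse six-hour intake and mean RER (VCO2/VO2) with ordinary mixed models, including treatment, receptor status, their interaction and session order, with a random intercept for mouse. We will report the interaction and its confidence interval as the effect of activation.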